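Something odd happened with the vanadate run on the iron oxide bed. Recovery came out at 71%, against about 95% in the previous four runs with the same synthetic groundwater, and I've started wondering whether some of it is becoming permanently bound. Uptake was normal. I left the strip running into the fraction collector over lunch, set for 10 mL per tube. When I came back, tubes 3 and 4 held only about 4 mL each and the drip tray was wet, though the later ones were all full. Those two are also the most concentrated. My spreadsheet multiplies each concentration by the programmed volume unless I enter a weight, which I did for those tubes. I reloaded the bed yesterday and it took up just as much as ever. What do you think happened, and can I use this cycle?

Most likely, about 12 mL of your richest eluate went into the drip tray. Entering the weights counted only what the tubes caught, and the normal reload argues against permanent binding.

1. Recalculate tubes 3 and 4 at 10 mL each. Recovery near 95% supports the spill, though it is approximate because concentration changes quickly across the peak.
2. If the tray is uncleaned, rinse it into a known volume and assay for vanadium.
3. Check tube alignment with water, then strip yesterday's load with a clean tray underneath. If recovery stays low without spillage, extend the strip and assay the tail.

Keep this cycle's uptake and count it in the reuse series, but flag the recovery as compromised by a spill and leave it out of your average.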